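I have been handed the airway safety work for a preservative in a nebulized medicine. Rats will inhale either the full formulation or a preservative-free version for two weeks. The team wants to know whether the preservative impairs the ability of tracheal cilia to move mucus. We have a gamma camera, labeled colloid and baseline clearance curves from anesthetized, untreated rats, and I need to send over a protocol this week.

My main worry is a false verdict of safety. Exhalation moves mucus without any help from cilia. An anesthetized mouse can keep about four fifths of normal clearance with immotile cilia, and about half with its ciliated cells gone. Rats might hide damage similarly.

I cannot use a deciliated group as a blank to subtract, since airflow takes over where cilia fail but adds little in healthy airways. I need to measure just after death, when working cilia should still carry tracer and failed ones should leave it in place.

That expectation rests mainly on mice, and other laboratories do not all agree, so I will pilot it in rats. Untreated animals should retain most of their live rate after euthanasia, while animals with confirmed ciliary loss should clear next to nothing. If the untreated ones slow badly, I will look for cooling, delay or cannula injury.

Here is my sequence, with mouse quantities as starting values.

1. I will euthanize with a ketamine/xylazine overdose before any tracer goes in, verify death, and move straight on at a fixed interval, with the airways intact.
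2. I will keep the rat flat and at 37°C until imaging ends.
3. After placing subcutaneous radioactive alignment markers, I will ease about 150 nL of technetium-99m sulfur colloid, about 10 µCi, onto the airway near the bifurcation.
4. I will have the camera running within about 30 seconds and collect 15 minutes, with the stomach outside the field.
5. I will plot 100 × (1 − remaining counts/initial counts) and fit the early rise, checking whether five minutes suits the rat controls.
6. I will report 100 × preservative slope/preservative-free slope from these euthanized groups.

The pilot will also give me the variance for choosing group sizes. My conclusion will cover only large airways, and I will not equate a partial slowdown with the percentage of cilia damaged.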